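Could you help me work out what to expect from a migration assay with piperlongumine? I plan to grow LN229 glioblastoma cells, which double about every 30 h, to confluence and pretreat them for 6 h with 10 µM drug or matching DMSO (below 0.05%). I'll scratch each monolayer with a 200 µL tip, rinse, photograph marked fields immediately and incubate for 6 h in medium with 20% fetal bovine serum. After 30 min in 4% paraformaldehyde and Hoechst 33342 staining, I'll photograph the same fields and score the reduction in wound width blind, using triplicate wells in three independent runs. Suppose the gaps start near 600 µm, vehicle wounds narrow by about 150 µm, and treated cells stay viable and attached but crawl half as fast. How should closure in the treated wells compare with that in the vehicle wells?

A scratch closes mainly because cells at its two edges crawl into the gap, so over a short interval the reduction in width is roughly twice the edge speed multiplied by the time. Your vehicle figure of 150 µm means that each edge advances 75 µm in 6 h, or about 12.5 µm per hour.

Division can also help fill a wound, so it is worth asking whether a drug that stops growth could imitate slower crawling. With a 30 h doubling time, cell number would rise by at most about 15% during the 6 h of closure, and probably less in a confluent sheet. Most of those divisions would occur behind the edge and add to cell density without directly narrowing the gap. Even complete arrest in the treated wells would therefore contribute little beside a twofold difference in speed. Proliferation would matter much more in a 24 to 48 h assay, but you do not need a division blocker for this one.

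The treated wounds should narrow by roughly 75 µm, half as much as the vehicle wounds. Starting from 600 µm, that leaves gaps of about 525 µm with piperlongumine and 450 µm with DMSO, corresponding to about 12.5% and 25% closure. Both will still be well open at fixation, and your blinded measurements of matched fields should show approximately 50% less closure, which you can reasonably attribute to reduced migration.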